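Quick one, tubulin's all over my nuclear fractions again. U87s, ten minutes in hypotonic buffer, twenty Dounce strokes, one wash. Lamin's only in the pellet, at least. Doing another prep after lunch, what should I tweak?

Add detergent and wash more, since you're probably pelleting unbroken cells and nuclei with cytoplasm attached. Swell for 15 minutes on ice, add NP-40 to 0.1%, then Dounce with the tight pestle. Check a drop with trypan blue, aiming for over 90% bare, blue nuclei. If intact cells remain, add ten strokes. If the nuclei have ragged cytoplasmic collars, raise NP-40 to 0.3%.

Spin at 700 g for five minutes, then wash three times in 1 mL of buffer with 0.1% NP-40, changing tubes for the last wash. Save that wash and blot it for lamin to catch nuclear breakage.

If tubulin persists, pellet the nuclei through 0.88 M sucrose at about 2,800 g for ten minutes. Work quickly if your protein is nucleoplasmic, as it can leak out.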